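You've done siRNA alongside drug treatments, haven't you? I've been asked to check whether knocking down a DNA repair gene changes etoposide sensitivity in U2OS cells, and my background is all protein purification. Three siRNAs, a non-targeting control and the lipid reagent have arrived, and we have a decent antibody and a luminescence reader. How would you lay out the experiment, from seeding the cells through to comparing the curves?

I'd transfect in six-well plates, then reseed for dosing, so the same cells supply both the curve and the blot.

1. On day 0, seed about 150,000 cells per well without antibiotics.

2. On day 1, transfect each siRNA separately at 10 nM, following the lipid's protocol. Include non-targeting and lipid-only wells.

3. On day 2, reseed 1,500 to 2,000 cells in 100 µL per well in white 96-well plates, filling the perimeter with PBS. Replate the leftovers for blotting.

4. On day 3, add etoposide in triplicate as nine threefold dilutions from 100 µM, plus vehicle, keeping DMSO constant. Harvest the blot samples, looking for at least 70% depletion. If protein persists, dose a day later next time.

5. On day 6, read viability with an ATP reagent such as CellTiter-Glo. Vehicle wells should still be subconfluent.

6. Normalize each siRNA to its own vehicle wells, since knockdown alone may slow growth. Fit four-parameter curves and compare log IC50s against the non-targeting control across three independent transfections, paired by experiment.

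Trust a shift shared by at least two siRNAs that deplete the protein. Check raw vehicle signals too, because slowly dividing cells can look etoposide-resistant. If the shift is small, a 10 to 14 day colony assay is often more sensitive to repair defects.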